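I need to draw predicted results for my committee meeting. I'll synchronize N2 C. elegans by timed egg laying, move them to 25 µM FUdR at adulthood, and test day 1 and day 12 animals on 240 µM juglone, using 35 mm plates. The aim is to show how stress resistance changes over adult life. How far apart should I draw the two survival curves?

Before choosing a gap, consider that you're asking a single day to speak for all of youth. That works when a trait holds steady and then declines. When it first increases, even the order of "young" and "old" depends on which early day you picked. Your day 1 group may catch resistance before it has risen, making the old worms look improved and leaving their real decline out of the figure.

For acute juglone, I would tentatively draw day 1 dying first, day 12 later, and an added day 3 group last. Leave the hours unnumbered, because labs differ over whether resistance rises at all after day 1, and you'll need a pilot for both direction and size. Faster feeding might give young adults a larger dose, but juglone uptake is untested. Real defenses may grow too, as a rise in peroxide resistance can persist despite impaired feeding.

Propose days 1, 3, 5, 8 and 12, staggered to share fresh plates, with hourly scoring of at least three biological replicates of twenty. Include 2–4 mM paraquat scored daily, and 37°C heat on plates, where early adults should outlast old ones. Rerun any unexpected order, and measure decline from the peak you actually find.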